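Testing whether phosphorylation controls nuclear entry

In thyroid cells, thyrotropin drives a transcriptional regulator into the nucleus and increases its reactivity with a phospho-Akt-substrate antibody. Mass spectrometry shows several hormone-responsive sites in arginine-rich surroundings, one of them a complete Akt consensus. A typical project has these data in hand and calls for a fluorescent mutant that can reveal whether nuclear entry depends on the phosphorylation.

Establish which substitutions remove the induced signal before imaging. Mutating only the consensus site will probably leave a band, because the antibody also accepts PKA-type sites without an arginine at −5. Normal import of that mutant would not show that phosphorylation is dispensable.

Treat every responsive basic site as a candidate, and note regions the mapping missed. Prepare single and combined mutants, then blot them alongside wild type with and without hormone. Normalize to total recovered regulator and express each hormone-induced increase as a fraction of the wild-type increase. Keep combining substitutions until induction is at background. Limited evidence supports no rule for how many will be needed.

Image that combined mutant together with the singles, after checking an independent function such as DNA binding. Keep the singles because one site may control import even though its loss barely changes the band. Verify the sites on the native regulator with site-specific antibodies validated against the mutants, and use controlled inhibitor or knockout experiments before attributing import to Akt.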